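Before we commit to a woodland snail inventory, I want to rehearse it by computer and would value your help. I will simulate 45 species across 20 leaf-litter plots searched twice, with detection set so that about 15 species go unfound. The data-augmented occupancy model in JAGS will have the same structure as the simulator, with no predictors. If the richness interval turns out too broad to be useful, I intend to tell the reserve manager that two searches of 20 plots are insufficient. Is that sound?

Yes, that reading is sound. The case in which sparse data get wrongly blamed is the almost complete simulated survey. There, JAGS fits with a Beta(0.001, 1) inclusion prior often produce enormous R-hat values for richness, and chains can stick at different totals. Losing 15 of 45 snails puts you far from that case. Simulations missing a third of their species do not show those extremes, and broad intervals are expected once more than about 15–20% go unfound.

Begin with priors that restrain inflation. Use Normal(0, SD 2.25) for the community means of logit occupancy and logit detection, and Beta(0.001, 1) for inclusion, in preference to SD 31 and Uniform(0, 1). Because your model matches your simulator, upper limits as high as three times the truth, or 135 species, should then be rare. Pad the data generously with all-zero species, and add more if the draws approach the limit.

Next, run three or four chains and make your usual convergence checks on richness and on the community occupancy and detection parameters. Look through the individual traces if an R-hat remains over 1.1. Extra computing can steady the endpoints of the interval, but it cannot supply information that the searches never collected.

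Then repeat the exercise on many simulated communities, so that your advice does not rest on one lucky or unlucky dataset. For each, save the number of species found, the posterior median and the 95% interval. Expect the estimates often to overshoot 45. At this effort they can warn that snails may have been missed, but they cannot say how many.

Finally, agree with the manager how narrow an interval must be to be useful, and compare your typical width with that target. If it is wider, say that two searches of 20 plots are insufficient, and ask for more plots or more searches.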